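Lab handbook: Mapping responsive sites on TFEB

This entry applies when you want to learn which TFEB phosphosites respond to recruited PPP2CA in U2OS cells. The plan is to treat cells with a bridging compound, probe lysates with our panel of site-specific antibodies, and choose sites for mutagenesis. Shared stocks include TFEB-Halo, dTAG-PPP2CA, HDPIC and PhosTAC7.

1. Make TFEB-dTAG and bromoTAG-PPP2CA. Both stocked compounds deplete TFEB-Halo in these cells as dosing increases, without the gel shift indicating dephosphorylation, so every site could appear responsive.
2. Apply vehicle or 100 nM BDPIC for two hours, because this bridge dephosphorylates the retagged TFEB.
3. Divide each site's signal by total target, as for any protein you map. Housekeeping normalisation misses depletion, and mobility can miss individual sites.
4. Repeat with inactive PPP2CA H118Q to test dependence on catalysis. Select sites whose ratio decreases only with BDPIC and active enzyme.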